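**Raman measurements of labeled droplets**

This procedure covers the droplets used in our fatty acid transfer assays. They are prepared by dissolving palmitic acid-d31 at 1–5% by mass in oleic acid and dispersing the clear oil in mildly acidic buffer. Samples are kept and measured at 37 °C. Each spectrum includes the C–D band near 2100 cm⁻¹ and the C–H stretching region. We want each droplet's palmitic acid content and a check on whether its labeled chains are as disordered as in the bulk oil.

Fatty acid standards fall short for droplets in palmitate-loaded cells, whose chains can be highly ordered and call for DPPC-d62/DOPC references. Here the droplets are themselves a liquid, oleic-rich solution of the two acids. Ordinary standards made from those acids are the right match.

1. Prepare palmitic acid-d31 in oleic acid at 0, 1, 2, 3, 4, 5 and 6% by mass. This brackets the samples and supplies a blank.
2. Warm and mix until clear, then hold at 37 °C. Band shape depends on temperature, and cooling can crystallize palmitic acid.
3. Measure about ten positions in each standard with the settings used for the droplets. Agreement between positions confirms even mixing and shows the measurement scatter.
4. Record droplet centers and nearby buffer. Choose droplets larger than the focal volume so that oil dominates the signal.
5. Subtract the background and a local linear baseline from each band, treating all spectra alike. Exclude weak spectra, because noise distorts areas and widths.
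6. Divide the C–D area by the C–H area to obtain R, which cancels overall brightness. Fit the standards to R = mw + c, where w is the mass ratio of labeled palmitic acid to oleic acid.
7. Calculate w = (R − c)/m for each droplet and report 100w/(1 + w) as its mass percentage. Reading composition is justified because samples and standards share their ingredients.
8. Normalize the 2000–2300 cm⁻¹ region and overlay each droplet on the nearest standard. A peak position and width that agree within replicate scatter indicate the same chain disorder as in the bulk liquid.
9. Remeasure one standard at the end of the session, so that instrument drift is not mistaken for a difference between droplets.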